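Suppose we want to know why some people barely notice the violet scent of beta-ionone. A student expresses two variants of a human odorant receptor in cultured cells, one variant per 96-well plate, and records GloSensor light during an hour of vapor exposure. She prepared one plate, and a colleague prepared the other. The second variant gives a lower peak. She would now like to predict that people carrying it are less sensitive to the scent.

Before we discuss anyone's nose, ask how much medium each person left behind. The same receptor under 20 µL can give only about a third of the peak it gives under 50 µL. Pipetting habits alone could therefore produce her genetic effect.

You might expect the shallower well to win, since molecules reach the bottom sooner. But our detector is alive. It may be drying, under osmotic stress or short of substrate, and we don't yet know which.

She should put both variants on one plate, with 50 µL in every well. At each time point she subtracts that variant's unstimulated signal, then compares peaks across at least three independent experiments. She also adds forskolin directly to parallel wells at equal final concentration, to see whether both cultures report cAMP comparably.

The size of the volume effect is known only narrowly, so she can check it in 10 µL steps with equally filled controls. Only a variant difference that survives matched volumes is worth pursuing in people. And remember that medium is not mucus. None of this shows that losing mucus impairs smell.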